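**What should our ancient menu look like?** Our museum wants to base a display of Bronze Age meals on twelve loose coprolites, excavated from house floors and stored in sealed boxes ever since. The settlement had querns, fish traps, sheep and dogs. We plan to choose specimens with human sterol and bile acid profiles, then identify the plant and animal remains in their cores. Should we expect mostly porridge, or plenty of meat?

**Best answer:** Storeroom dust is what people usually fear with collections, but sealed boxes and core sampling take care of it.

Notice, though, that everything hangs on one identification rule. Such rules are worked out on a limited range of candidates, and somewhere new an unexpected candidate may pass. Embryologists meet this in mouse gonads undergoing sex reversal, where a two-protein rule for ovarian granulosa cells also captures a separate cell population and inflates the count.

On your floors, the unexpected candidate is dog faeces. A coprolite can look human chemically and still be full of dog DNA, possibly because dogs ate household food or human waste. How often this happens is unknown. I can't predict the true menu, but yours could lean too far towards bone and offal, and you might put a dog's dinner on the family table.

Treat "human" as provisional, however tidy the lipids, and get host DNA from every specimen you intend to use, including those with nothing doglike about them. Ask for 2–4 million shotgun reads from roughly 0.25 g of core, with dog and human counts, blanks and checks for ancient damage. If dog reads dominate, catalogue the piece as possibly canine. If DNA fails, write "human-like lipid profile, producer unconfirmed". Build the menu from specimens where the two tests agree on a person.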